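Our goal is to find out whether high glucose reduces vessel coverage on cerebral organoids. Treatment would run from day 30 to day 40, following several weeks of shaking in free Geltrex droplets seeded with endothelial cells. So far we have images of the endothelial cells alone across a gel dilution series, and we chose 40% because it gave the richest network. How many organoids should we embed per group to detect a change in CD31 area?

Fix the embedding before calculating group sizes, because broken droplets could cost you samples and make cell delivery uneven. Even 60% gel is fragile on a shaker. Use 80%, with 50,000 cells per 25 µL droplet. Its poor showing in your images does not disqualify it, since the gel erodes and deposits the cells on the organoid, where the network then develops. Support for this exact percentage is limited, so run an untreated, shaken pilot. Confirm networks, use the variation in CD31 area to calculate group size, and add enough organoids to cover observed losses.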